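Why might a reaction fail when given plenty of good material? In rapid Nanopore sequencing, DNA must first be tagged by an enzyme. Increasing the volume of certain extracts reportedly makes this work worse, because their buffer inhibits the reaction, possibly through sodium azide.

Proteins from stained tissue sections pose a similar puzzle. Chemically preparing them for digestion while they are still in the crude extract gives far fewer peptides than washing them first, probably owing to residual eosin stain. Each sample's history supplies an ingredient that nobody meant to add.

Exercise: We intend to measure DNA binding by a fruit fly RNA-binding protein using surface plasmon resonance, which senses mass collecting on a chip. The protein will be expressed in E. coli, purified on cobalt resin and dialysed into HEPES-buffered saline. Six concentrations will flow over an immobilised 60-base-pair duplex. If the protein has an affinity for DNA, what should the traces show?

Solution: Ideally, the response will rise with concentration, but this sample has a history too. Bacterial lysate can supply RNA, just as extraction supplies buffer and staining supplies eosin, and the step at risk is capture on the chip. We should suspect low or flat traces, which would understate the affinity. Reducing the volume, which helps with the buffer, would not separate protein from bound RNA.

Bacterial RNA can stay with an RNA-binding protein through treatment as harsh as SDS boiling, SDS-PAGE and electro-elution. It can mask DNA binding in gel shifts, probably by shielding the contact surface. To learn whether it does so here, inject mock-treated protein and protein digested with RNases A and T1 for 30 minutes at 37°C. Also pass RNase alone over the DNA at each carried-over concentration. If RNA is masking binding, treatment should raise the response by more than RNase alone explains.

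Believe a flat trace only after showing that the treated protein is still in solution and cleared of RNA. Where RNase fails on either count, try anion exchange or on-column 4–8 M urea washes with refolding.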